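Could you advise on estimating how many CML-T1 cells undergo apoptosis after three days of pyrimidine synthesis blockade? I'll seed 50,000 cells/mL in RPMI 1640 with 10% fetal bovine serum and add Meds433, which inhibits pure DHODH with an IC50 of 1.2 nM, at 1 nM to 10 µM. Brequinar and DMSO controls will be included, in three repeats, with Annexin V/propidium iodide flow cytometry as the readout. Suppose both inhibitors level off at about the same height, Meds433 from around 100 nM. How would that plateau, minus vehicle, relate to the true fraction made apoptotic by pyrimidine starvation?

The plateau begins at roughly 80 times the pure-enzyme IC50, which raises the possibility of off-target killing. However, serum binding, competition with ubiquinone and the need to inhibit most DHODH before pyrimidines become limiting readily explain such a shift. Off-target toxicity would usually keep climbing between 100 nM and 10 µM. A flat response across that hundredfold range, at the same height as chemically distinct brequinar, points to saturation of their shared target. Rescue with about 100 µM uridine would confirm it.

Salvage could also hold the plateau down. RPMI 1640 contains no nucleosides, but 10% serum might supply roughly 0.1 to 1 µM uridine. At roughly 20 to 30 fmol of pyrimidine per new cell, one doubling of 50,000 cells/mL needs about 1 to 1.5 µM. The supply should therefore run out within about one doubling, delaying starvation without preventing it. Meanwhile, vehicle cultures doubling daily would reach only about 400,000 cells/mL, so crowding should not inflate the background being subtracted.

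Finally, Annexin V gives a snapshot, and cells that have disintegrated are missed. Death here should follow pool depletion and S-phase stalling, placing most of it in the last day or two. Most dead cells should still be countable, provided both Annexin-positive quadrants are included and the scatter gate retains shrunken cells. Arrested survivors will also do little to dilute them.

The plateau minus vehicle should thus be a reasonable estimate of the fraction made apoptotic by pyrimidine starvation at 72 hours, probably slightly low. Dividing the difference by one minus the vehicle fraction corrects for background death, an adjustment of only about 5% of the value if the background is 5%. The figure describes day three, since arrested cells may die later.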